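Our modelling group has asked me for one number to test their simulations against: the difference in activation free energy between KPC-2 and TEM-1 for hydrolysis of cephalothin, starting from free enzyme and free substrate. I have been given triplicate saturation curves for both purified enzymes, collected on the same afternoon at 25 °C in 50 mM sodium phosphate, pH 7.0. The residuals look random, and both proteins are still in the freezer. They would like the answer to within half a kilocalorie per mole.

Each rate on these curves arises from substrate finding an unoccupied active site, so anything else that sits there enters the fitted Km. For KPC-2, phosphate does, with a Ki around 7 mM. Since Km,app = Km(1 + [phosphate]/Ki), this buffer could depress kcat/Km about eightfold while leaving a perfect hyperbola.

I need ΔΔG‡ = −RT ln[(kcat/Km of KPC-2)/(kcat/Km of TEM-1)]. Sharing a buffer will not cancel the error, because TEM-1 barely responds to phosphate. An eightfold bias amounts to about 1.2 kcal/mol against KPC-2, well beyond their tolerance. The actual factor depends on conditions, so dividing by eight is unsafe. Above all, I need new curves without phosphate.

First, I will make 500 mL of buffer from 1.19 g HEPES free acid, 4.38 g NaCl and 50 mg BSA, brought to pH 7.0 with NaOH at 25 °C. That gives 10 mM HEPES and 150 mM salt. Stronger HEPES would push Km up again. I will dilute or desalt both stocks until they contribute less than 0.5 mM phosphate.

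Next, I will check each enzyme with replicated curves at several buffer concentrations between 10 and 100 mM, all at one pH. Salt itself alters rates, so I will use NaCl to match I = ½Σcz², summing concentration times squared charge over all ions, including counterions.

Then I will fit each series globally to v = Vmax[S]/(Km(1 + [B]/Ki) + [S]), with [B] as buffer concentration, and compare it with mixed inhibition by an extra-sum-of-squares F-test. If individual fits show Km climbing while kcat holds, the buffer is competing, and my working concentration must sit well below its Ki.

Only then will I calculate ΔΔG‡, using both enzymes' dilute HEPES constants. The modellers will get the buffer and salt composition along with the number.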